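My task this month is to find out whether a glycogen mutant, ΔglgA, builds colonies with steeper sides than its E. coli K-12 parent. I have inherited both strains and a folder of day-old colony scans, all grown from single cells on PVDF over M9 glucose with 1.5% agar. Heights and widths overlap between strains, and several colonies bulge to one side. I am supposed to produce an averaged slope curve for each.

Those bulges bother me. This parent swims, and the agar concentration offers no protection when the cells live on top of a membrane. Flagellar movement there makes each colony uneven in its own way. If I average around the center, I will smear out the edge slope I was asked to measure.

I will therefore knock out fliC, introduce ΔglgA into that strain, and compare the double mutant with ΔfliC alone. There is no need to chase phase variation by removing flu or fimA, which might reshape the colonies anyway.

I do not know how much scatter will disappear, since the support is only visual and covers one set of conditions. I will check old and new parents at 24 hours, using isolated founders and identical agar volumes. Once outlines are circular and cross-sections agree, I can average, overlay independent cultures and calculate slopes from the outer surface of equally aged colonies.

My conclusion will apply to colonies without flagella, so I will make no claims about architecture that needs them.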